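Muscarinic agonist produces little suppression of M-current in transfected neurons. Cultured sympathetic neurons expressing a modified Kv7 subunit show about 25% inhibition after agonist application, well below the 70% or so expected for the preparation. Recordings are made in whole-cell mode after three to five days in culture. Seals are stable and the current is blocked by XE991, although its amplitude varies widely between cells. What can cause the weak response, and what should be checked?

The likeliest cause is the expressed channel itself, through either overexpression or the modification. First compare untransfected neighbors, wild-type transfectants and modified transfectants using a saturating agonist dose, such as 10 µM oxotremorine-M.

- If both transfected groups respond weakly, suspect overexpression, particularly if inhibition falls as current density rises. Use less DNA or record earlier. A GFP-only control will reveal any effect of transfection itself.

- If only the modified subunit responds weakly at matched current density, it may have higher apparent PIP2 affinity or disrupted regulation by calmodulin or PKC. A voltage-sensitive phosphatase tests sensitivity to depletion while bypassing the receptor. However, a mutant can resist both treatments yet need more PIP2, possibly because it exchanges PIP2 slowly. Before inferring higher affinity, raise PIP2 by coexpressing PIP5 kinase with each construct. Low basal current density that catches up with wild type points to a greater PIP2 requirement.

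- If untransfected cells also respond weakly, suspect whole-cell dialysis. Use perforated patch, or include about 4 mM MgATP and 0.3 mM GTP, keep calcium buffering light, and apply agonist within five minutes of break-in.

- If every group remains weak in perforated patch, make fresh agonist and check perfusion. Rescue by coexpressed M1 receptor would then suggest that receptor numbers are limiting.

Measure inhibition from the deactivation relaxation on stepping from -25 to -55 mV, or subtract the current remaining in XE991, since leak makes suppression look smaller. Plotting inhibition against current density in the existing recordings is a useful check before any new experiments.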